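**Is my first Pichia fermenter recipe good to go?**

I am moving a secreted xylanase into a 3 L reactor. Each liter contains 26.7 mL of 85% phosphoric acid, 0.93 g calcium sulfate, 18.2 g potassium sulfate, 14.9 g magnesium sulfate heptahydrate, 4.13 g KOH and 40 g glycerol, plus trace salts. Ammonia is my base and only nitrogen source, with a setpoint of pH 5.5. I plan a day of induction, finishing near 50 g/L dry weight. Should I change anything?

A quick verdict of "ammonia only, so add ammonium chloride" would misjudge your nitrogen supply and put more salt into an already salty broth.

That advice belongs to basal salts diluted to around one fifth. With so little acid to neutralize, the medium takes up only about 70 mM ammonium. Proteolysis can then set in abruptly and remove all the product, possibly because the cells run short of nitrogen. Those cultures should get about 5 g/L ammonium chloride from the outset.

Your 26.7 mL of acid is the full-strength amount, about 390 mM, and your KOH is about 74 mM. Starting ammonium is roughly 1.1 times the acid minus the KOH, or about 350 mM. That matches the nitrogen in some 60 g/L of dry cells before the controller adds anything during growth. You can follow the ordinary procedure.

1. Make up the salts and glycerol as listed, and sterilize them in the vessel.
2. Cool the medium and bring it to pH 5.5 with ammonia. It will take a lot, and this is what loads the nitrogen reserve. Some cloudiness is normal.
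3. Add filter-sterilized trace salts, inoculate, and leave ammonia on automatic control. Keep dissolved oxygen above about 20%.
4. When a sharp rise in oxygen signals that the batch glycerol is gone, feed glycerol until you reach your induction density.
5. Stop the glycerol and introduce methanol gradually, at a rate suited to your strain.
6. Save supernatant before and during induction for activity assays and reducing gels, as you would with any new protein.
7. Harvest when the amount of intact enzyme is highest.

If you see clipping while ammonium is plentiful, try a shorter induction or less biomass. Redo the estimate if you ever cut the acid.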